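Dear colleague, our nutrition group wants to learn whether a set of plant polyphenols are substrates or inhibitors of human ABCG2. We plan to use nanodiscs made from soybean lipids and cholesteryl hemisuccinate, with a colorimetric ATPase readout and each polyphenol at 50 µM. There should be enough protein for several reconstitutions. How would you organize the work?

Plan on following up every decrease, since a substrate can produce one. At 50 µM, transported topotecan suppresses ABCG2 hydrolysis in MSP1D1 discs of brain polar lipid and cholesteryl hemisuccinate, yet stimulates it in liposomes. Your soybean formulation needs its own check.

In two independent reconstitutions, run vehicle, Ko143, 50 µM estrone-3-sulfate and a topotecan series that includes 50 µM. Troubleshoot if Ko143 does nothing. If it inhibits and both substrates stimulate, use the discs as a first screen and confirm by transport. If topotecan gives a flat or reduced rate, do your classifying in liposomes.

For any rate-lowering polyphenol, prepare liposomes at 4:1 brain polar lipid to cholesterol and 100:1 lipid to protein, both by weight. Judge its effect against those liposomes' own vehicle rate, then measure its uptake with and without ATP, alongside tritiated estrone-3-sulfate as a positive control.

Is this certain to give an answer? No. These conditions work but are not proven best, and an uptake assay suited to estrone-3-sulfate may miss a transported polyphenol. Validate it for each compound, and call those with ATP-dependent uptake substrates.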